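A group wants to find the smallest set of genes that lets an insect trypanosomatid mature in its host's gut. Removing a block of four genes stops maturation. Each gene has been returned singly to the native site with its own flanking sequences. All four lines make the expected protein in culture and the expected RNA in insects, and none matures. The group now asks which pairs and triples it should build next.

Moving to combinations assumes that each single gene has been ruled out, so consider how a negative result arises.

Rescue requires two things. The construct must supply protein in the right gut cells, and that protein must be able to do the job without the other deleted genes. Failure of either gives the same stalled infection. You can infer the second failure only by excluding the first.

The existing data cannot exclude it. Protein abundance depends on RNA abundance, translation and degradation, and an RNA assay sees only the first. Culture shows the outcome of all three, but in another environment. Trypanosomatids rely heavily on control after transcription, so native flanking sequences do not guarantee protein in the gut. The smallest set could still be one gene.

The necessary experiment follows from this.

1. You need a reference for how much protein is enough. Restore the intact block with its original order and spacing, ideally matching copy number. Infect insects with it alongside wild type, the deletion and the single-gene lines.
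2. Expression depends on place and time. Dissect the relevant gut region during normal expression, including a time before development diverges if the proteins appear that early. Sugar medium and gut homogenate are not substitutes.
3. Gut cells are scarce and mixed. Use immunofluorescence, stain cultured add-back cells with identical settings, and take background from gut-derived deletion cells.
4. Arrest changes the mixture of stages. Classify cells by morphology, then compare brightness, protein location and the positive fraction within stages.

Rule out a single gene only when its protein resembles that of the rescuing whole-block line and maturation still fails. Absence from a normally expressing stage calls for a different construct, bearing in mind that unregulated episomes can mislead. If that stage never forms, absence could be cause or consequence. Either way, the gene remains a candidate.

How often constructs fail like this is unknown, but combinations built from them could inherit the fault. Stain before choosing pairs.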